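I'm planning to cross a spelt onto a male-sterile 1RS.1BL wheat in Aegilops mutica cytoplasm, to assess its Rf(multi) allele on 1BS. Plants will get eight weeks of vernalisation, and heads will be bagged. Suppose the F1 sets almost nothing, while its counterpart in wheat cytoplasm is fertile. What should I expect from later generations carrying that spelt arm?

You would be forecasting an allele's behaviour from a single hybrid. Such forecasts can miss, because a trait reflects the whole plant, and descendants inherit the allele in different company. Blaming the spelt arm could therefore understate what it can do.

In Aegilops kotschyi cytoplasm, almost sterile F1s can give backcross offspring setting a normal 2 seeds or so per spikelet, with no extra copy of Rf(multi). Nobody knows why, and the evidence is slim. For mutica, I can only say that recovery is possible and needs testing.

Leave the allele unclassified until you have crossed the F1, as female, to the 1RS.1BL maintainer. Pick out 1B + 1RS.1BL plants with markers, and compare their bagged seed set with a known single-dose restorer in the same cytoplasm. A match would mean the allele works. Continued sterility calls for more backcrosses and another tester.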